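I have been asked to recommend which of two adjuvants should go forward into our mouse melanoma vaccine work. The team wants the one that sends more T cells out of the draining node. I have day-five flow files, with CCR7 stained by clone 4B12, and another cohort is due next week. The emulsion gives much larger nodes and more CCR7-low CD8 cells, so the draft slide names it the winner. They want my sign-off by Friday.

I will recommend holding the choice until we have stained next week's cells with and without an acid wash. Those swollen nodes may contain more CCL19, which hinders 4B12 binding when it occupies CCR7. Our supposed emigrants could be receiving a strong signal to stay, and we could pick the wrong adjuvant.

I need two cold aliquots from every mouse. One gets ice-cold 0.2 M acetic acid with 0.5 M NaCl, and the other gets buffer. I will pilot 15–60 seconds on cells loaded with CCL19 on ice, taking the shortest exposure that restores staining without harming viability, lineage markers or unloaded cells' signal. Labs disagree about this effect, so that pilot also checks that it occurs here. After immediate neutralization and two washes, both aliquots get identical staining.

If the emulsion group rises to match the other washed group, the slide loses its argument. If it stays dim, I will examine permeabilized staining and mRNA. Either way, the decision concerns movement, so I also want T-cell counts in nodes and tumors.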